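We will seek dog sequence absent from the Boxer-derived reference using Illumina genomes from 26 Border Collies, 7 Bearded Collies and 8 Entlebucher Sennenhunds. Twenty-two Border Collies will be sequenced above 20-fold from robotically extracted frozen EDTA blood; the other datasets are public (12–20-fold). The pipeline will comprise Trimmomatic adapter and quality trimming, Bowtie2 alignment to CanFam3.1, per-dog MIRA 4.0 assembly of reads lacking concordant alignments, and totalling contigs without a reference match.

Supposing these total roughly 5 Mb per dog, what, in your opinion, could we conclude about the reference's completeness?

Reading unmatched sequence as a measure of incompleteness assumes that everything in your samples should have been in the reference animal. Your dogs differ from that animal in more than breed, though. CanFam3.1 comes from a female and has no Y chromosome, and you haven't specified your dogs' sexes. In any male, single-copy Y sequence will be covered at roughly 6-fold to over 10-fold, enough to assemble much of it. Allowing for collapsed repeats and similarity to X, that could contribute roughly one to a few megabases, a substantial share of your total.

The pipeline also never establishes that a contig is canine. Microbial DNA from blood, reagents or handling fails to match the reference just as novel dog DNA does. One bacterial genome is roughly 2–6 Mb, and covering 5 Mb tenfold takes only about 0.1% of a 20-fold dog dataset. Blood is usually fairly clean, so I wouldn't assume this dominates, but very little is needed. Agreement among your 22 dogs wouldn't exclude it, since they share an extraction process.

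Finally, real autosomal or X sequence may be missing because the assembly has a gap, or because that Boxer did not carry it. Only the former is an assembly defect, and both could plausibly contribute megabases. Conversely, short reads recover repetitive and very GC-rich gaps poorly, so your total is not an upper bound either.

You could therefore conclude only that about 5 Mb per dog assembles without a match, which doesn't establish that the reference is 0.2% incomplete. I would expect a mixture of real gaps, polymorphic insertions, Y sequence in males and some foreign DNA. Infer sex from X depth, compare male and female totals, and set aside male-only contigs. Then screen taxonomically and check support in the independently prepared public genomes. Surviving contigs that anchor across reference gaps would be your direct evidence of incompleteness.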